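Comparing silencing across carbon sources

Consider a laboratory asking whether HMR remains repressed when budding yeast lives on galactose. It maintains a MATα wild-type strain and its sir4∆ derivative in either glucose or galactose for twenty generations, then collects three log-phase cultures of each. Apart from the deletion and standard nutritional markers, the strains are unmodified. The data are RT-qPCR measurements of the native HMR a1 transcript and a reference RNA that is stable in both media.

These samples call for a standard steady-state comparison. Long growth in galactose is misleading when the sugar drives production of T7 RNA polymerase aimed at a promoter within silent chromatin. That enzyme is strongly blocked at first but increasingly gets through, so its initial exclusion must be measured by growing cells in raffinose and sampling soon after galactose addition.

The strains described here contain neither the phage polymerase nor its promoter. The cell's own machinery transcribes a1, and galactose is simply the growth condition under investigation. The adapted cultures are therefore the right material.

For each culture, calculate ΔCt as the a1 Ct minus the reference Ct. Within each medium, subtract the mean sir4∆ ΔCt from the mean wild-type ΔCt. Fold repression is 2 raised to this difference, provided both primer pairs amplify with nearly 100% efficiency. Compare the two media on the ΔCt scale, using the biological replicates to obtain confidence intervals.

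Include reactions without reverse transcriptase to detect contaminating DNA. Silenced a1 is often too scarce to quantify, in which case the assay's detection limit gives a minimum value for repression.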